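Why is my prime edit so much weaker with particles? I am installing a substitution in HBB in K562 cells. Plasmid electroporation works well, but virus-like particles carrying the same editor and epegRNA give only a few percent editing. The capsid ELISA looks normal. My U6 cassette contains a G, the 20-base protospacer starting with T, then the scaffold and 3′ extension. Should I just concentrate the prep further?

Shorten the spacer to 20 nucleotides first. Your leading G makes it 21, which can cost roughly three- to fivefold at some targets with particle delivery. An epegRNA already holds Cas9 less tightly than an ordinary guide, and the overhang probably worsens loading. Plasmids keep replenishing both components, whereas particles supply one short-lived dose. Concentrating them leaves the cargo of each particle unchanged.

Clone the native 20-mer, T and all. Ideally, also clone G followed by protospacer positions 2–20. Read across the promoter junction in both, because the vector or cloning overhang can put the extra G back.

Produce and concentrate these alongside your current design. Treat replicate K562 wells with a series of matched particle doses, and sequence about three days later. Score correctly edited, indel-free reads over all aligned reads, comparing at doses below the plateau.

The evidence covers only a few targets in cultured cells, and neither short design is a guaranteed winner, so let that titration choose your HBB guide.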